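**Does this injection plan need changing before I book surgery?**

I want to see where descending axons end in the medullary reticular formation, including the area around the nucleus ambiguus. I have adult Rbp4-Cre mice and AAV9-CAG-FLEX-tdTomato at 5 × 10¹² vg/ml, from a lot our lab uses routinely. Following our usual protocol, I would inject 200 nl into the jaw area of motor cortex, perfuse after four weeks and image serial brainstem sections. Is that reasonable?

**Best answer:** Yes, go ahead as planned.

Your mention of the ambiguus made me check where the pipette goes. When AAV is deposited in the mouse ventrolateral medulla itself, sudden toxicity has been reported two to three weeks later, even after a smooth recovery. For that surgery, I would start by diluting an AAV9-CAG reporter to about 1–2 × 10¹² vg/ml and placing 50 nl at each of three sites.

Your virus goes into motor cortex. The medulla is simply where you will photograph the labeled axons, so the concern about injecting there does not apply. The medullary recipe is not a rule for other brain regions, and borrowing it could leave you with fewer labeled cortical neurons and a sparser map.

Keep your established titer, the 200 nl volume and the four-week survival, with normal postoperative monitoring. Include a Cre-negative littermate, and section the injection site to confirm that the labeled cell bodies lie in layer 5 of the intended area. A ChAT counterstain will help you locate the brainstem motor nuclei.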